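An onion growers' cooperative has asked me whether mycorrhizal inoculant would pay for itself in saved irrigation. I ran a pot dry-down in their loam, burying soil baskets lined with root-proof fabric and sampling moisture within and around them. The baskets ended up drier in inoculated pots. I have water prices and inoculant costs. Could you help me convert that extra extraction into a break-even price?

Hold off pricing that water, because uninoculated onions might get it anyway. Fabric can interrupt flow in drying loam, and hyphae apparently bridge the break, though evidence is limited.

Saturate fungus-free cores of the growers' soil, half with fabric across the middle, and log potentials above and below during surface drying. Use a retention curve to align surrounding pot moisture with upper readings and predict basket moisture from lower ones. Controls should match the fabric cores. Unless inoculated baskets are drier than fabric-free cores predict, these data support no saving. Confirm any surplus in field plots before pricing it.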